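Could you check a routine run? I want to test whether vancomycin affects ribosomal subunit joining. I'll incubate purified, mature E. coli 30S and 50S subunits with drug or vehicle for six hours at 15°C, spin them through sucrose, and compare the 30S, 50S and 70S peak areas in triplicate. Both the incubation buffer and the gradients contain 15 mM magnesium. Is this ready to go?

Most people would ask whether low magnesium will split the ribosomes during the spin, but you keep it high throughout.

Naming peaks by location does become risky when a mixture holds related forms that settle at the same rate, since they merge under one label. In cultures, six cold hours with vancomycin can yield a roughly 40S particle, perhaps because cells lyse, and it is easily read as an unfinished 50S subunit.

That confusion requires cells, which both build ribosomes and suffer when their walls are attacked. Your tubes contain finished subunits, with no wall to weaken and no supply of precursors. The matching drug, time and temperature are incidental.

Go ahead as written. Assign the peaks by position, and compare the share of total area in 70S between drug and vehicle.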